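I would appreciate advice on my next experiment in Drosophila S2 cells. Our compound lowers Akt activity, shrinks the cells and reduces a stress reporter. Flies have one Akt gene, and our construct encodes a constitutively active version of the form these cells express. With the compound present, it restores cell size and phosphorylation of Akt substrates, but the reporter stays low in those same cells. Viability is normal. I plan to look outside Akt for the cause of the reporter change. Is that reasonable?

Yes, go ahead. A rescue like this can mislead when a treatment inhibits several related kinases and the construct replaces just one. The unrescued output may then belong to a relative that is still switched off, as can happen with the three mammalian Akts. Your cells have a single Akt, and you have restored it. There is no sibling to account for the reporter, so a panel of isoform knockdowns has nothing to test.

The usual reading therefore holds. Loss of Akt activity probably explains the smaller cells, while the compound can lower the reporter even when Akt is active.

Start by measuring the endogenous transcript that your reporter represents, to exclude direct interference with the assay. Next, run a dose series and a time course to find the earliest conditions under which it falls. Then use RNAi against the known regulators of that stress response, with and without the compound. In your diagram, put cell size below Akt and give the reporter a separate arrow with its mediator marked unknown.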